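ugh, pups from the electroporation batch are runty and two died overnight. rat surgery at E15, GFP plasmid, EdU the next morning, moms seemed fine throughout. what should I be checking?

My first bet is that the pups aren't getting enough milk, since a dam can look fine after surgery and still nurse poorly. Check now for milk bands and whether the pups are warm and gathered in the nest, then inspect her incision and nipples. If most pups have empty stomachs, call the vet today about pain or infection, warm the pups, and foster them to a dam with a similarly aged litter if you can. Weigh them daily, and have any that stay cold or can't feed assessed for euthanasia.

Next is injury from the electroporation, particularly if the runts are GFP positive and their untouched littermates are thriving. Look for domed heads, and section any casualties for enlarged ventricles, bleeding or burns. If you find damage, use a finer beveled pipette, inject about 1 µL of endotoxin-free plasmid at 1 to 2 µg/µL, and lower the voltage by 5 to 10 V. Five 50 ms pulses at around 50 V is a usual starting point, with the paddles kept away from the placenta and heart.

If untouched pups were also small from birth, suspect surgical stress or early delivery. Check the birth dates and anesthesia records. Aim for under 30 minutes with the abdomen open, keep the dam on a heat pad, and bathe the uterus in warm saline while handling it as little as possible.

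EdU is the least likely of these after a single dose of 25 mg/kg or less, but it would also affect the whole litter and could add to surgical stress. It's toxic to dividing cells, and higher doses can reduce rat litter size at birth, though whether they'd explain runts or later deaths is uncertain. Recheck the stock concentration and arithmetic, compare live births with your embryo counts at surgery, and use 10 to 25 mg/kg next time.

If nothing stands out, compare surgery alone, EdU alone and both, with a foster dam timed to deliver alongside them. Collecting at E20 or E21 avoids nursing losses if your question allows it. Flag the surviving runts in your records, because poor growth can itself alter brain development.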